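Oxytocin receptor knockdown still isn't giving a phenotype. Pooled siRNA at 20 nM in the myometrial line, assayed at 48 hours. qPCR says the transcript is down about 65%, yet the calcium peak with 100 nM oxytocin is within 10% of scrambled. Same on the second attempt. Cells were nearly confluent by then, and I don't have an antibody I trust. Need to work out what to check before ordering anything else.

My best bet is receptor reserve. At 100 nM, oxytocin is probably saturating, and a third of the receptors could easily give a full calcium peak. I'll run a full curve, about 10 pM to 1 µM in half-log steps, in knockdown and scrambled cells. A roughly threefold rightward shift with the same maximum would fit, and I could then work near the control EC50.

Next is protein lagging behind transcript. I'll compare 48, 72 and 96 hours, seeding thinner to finish around 80% confluent, with parallel qPCR and a second transfection at 48 hours for the last point. A shift that grows with time would suggest slow turnover, with no antibody needed.

The dye could also be clipping the peak. Ionomycin at the end should read well above oxytocin; if it doesn't, I'll check detector gain and compare submaximal doses. Area under the curve is worth pulling from the existing traces too.

Finally, 100 nM oxytocin can activate V1a receptors. I'll check AVPR1A in the leftover cDNA and, if it's there, try to borrow a selective antagonist.

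If the curves still overlap at 96 hours, I'll try reverse transfection and a lipid titration, aiming for over 85% knockdown. Only then is it worth ordering individual siRNAs or moving to CRISPR.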